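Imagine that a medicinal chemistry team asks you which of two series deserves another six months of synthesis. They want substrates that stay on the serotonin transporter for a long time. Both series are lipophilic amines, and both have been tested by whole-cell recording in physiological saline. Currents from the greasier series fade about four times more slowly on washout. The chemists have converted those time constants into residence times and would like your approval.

Before you approve, ask where the compound goes during the application. Its neutral form soaks into the cell. When you wash, it comes back out and drives the transporter again. These chemists could spend six months optimizing membrane permeation.

So collect the ranking data afresh, with the outside at pH 5.5, where there is about eighty times less neutral base. Find each Km there.

Now, can you trust the washout? Not yet, because enough amine may still enter to sustain a tail. Apply five to ten times Km, then jump directly into 100 µM cocaine, at the same pH, within 100 milliseconds. Cocaine catches each transporter as it faces outward. Fit one exponential, and run serotonin the same way.

If both series now decay like serotonin, around three per second, the whole advantage was rebinding. You are timing the transporter's return and cannot rank their off-rates. Favor a series only if its slowness survives.

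Labs have had mixed results here, so check serotonin's acid tolerance yourselves, and see whether tenfold more substrate changes the ranking.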